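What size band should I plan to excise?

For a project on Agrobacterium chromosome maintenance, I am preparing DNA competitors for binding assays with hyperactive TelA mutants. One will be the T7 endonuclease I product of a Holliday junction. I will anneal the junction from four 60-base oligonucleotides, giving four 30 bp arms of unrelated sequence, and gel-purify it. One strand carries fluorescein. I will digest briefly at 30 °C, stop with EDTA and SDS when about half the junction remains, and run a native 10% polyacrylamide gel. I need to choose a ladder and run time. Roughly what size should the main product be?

The junction contains four 60-base strands, or 120 bp in total. T7 endonuclease I is a dimer that nicks two opposing strands close to the branch point. This separates the junction into two molecules, each comprising two 30 bp arms joined by one uncut strand. Each product is therefore a nicked duplex of about 60 bp.

Cleavage can occur in either of two orientations, so their products need comparing. In one, the fluorescent strand is cut to about 30 bases, and in the other it remains whole. That difference would show on a denaturing gel, but under native conditions the label sits in a 60 bp duplex either way. The unrelated arm sequences prevent branch migration, and 30 bp arms remain paired at 30 °C and through an unheated EDTA and SDS stop.

Both products share a nick, and the enzyme can cut opposite a nick to release fragments of about 30 bp. This would matter in an exhaustive digest. Here, however, half of the preferred junction substrate is still competing for enzyme when the reaction stops, so secondary cleavage should be minor.

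The product also differs from a ladder fragment in carrying a dye and a nick, and in having been bound by protein. SDS removes the enzyme, while the dye and nick should slow migration only modestly. Uncut junction, being branched and twice the mass, will run well behind it.

Plan to excise a nicked duplex of about 60 bp, running at or slightly above the 60 bp marker and well below the remaining junction. This assignment is highly likely. Use a 10 or 20 bp ladder and run until the bromophenol blue is about three quarters of the way down the gel.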